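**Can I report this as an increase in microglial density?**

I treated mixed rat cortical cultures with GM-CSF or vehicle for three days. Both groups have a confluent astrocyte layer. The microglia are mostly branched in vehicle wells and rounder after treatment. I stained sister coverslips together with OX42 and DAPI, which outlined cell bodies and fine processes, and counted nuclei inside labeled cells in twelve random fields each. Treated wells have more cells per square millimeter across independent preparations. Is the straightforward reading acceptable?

**Best answer**

Yes. An apparent increase can mislead when totals come from isolectin IB4, because in mixed rat cultures it can show round microglia brightly while branched ones fade into the astrocyte background. Rounding alone then raises the count. You used OX42, however, which recognizes CD11b and labels both forms, and your fine processes are visible. The branched cells in your vehicle wells are therefore already included. Average the fields for each culture, compare treatments within each preparation, and report the higher microglial density as you planned.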